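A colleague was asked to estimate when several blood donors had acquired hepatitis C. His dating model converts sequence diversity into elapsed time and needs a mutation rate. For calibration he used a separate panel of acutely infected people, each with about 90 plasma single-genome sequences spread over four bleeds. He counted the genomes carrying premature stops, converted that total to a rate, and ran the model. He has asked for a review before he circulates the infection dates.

The dates should wait until the calibration has been recounted. His tally assumes that every stop arose in the latest replication round. Yet defective genomes can leave descendants, probably by borrowing proteins from intact genomes in the same cell, although that explanation is inferred. Counting descendants raises the rate and makes infections look too recent. In a simple clock model, a rate inflated by a quarter shortens elapsed time by a fifth.

He should begin by looking for host editing, which appears as excess guanine-to-adenine changes at tryptophan codons in contexts favoured by APOBEC3. If he finds it, those target sites need a separate rate, and their repeats stay separate unless there is evidence of shared ancestry.

For all other sites, he should list each single-base stop against its founder consensus, noting host, lineage, bleed, position and substitution. Then comes the essential repair. He must combine all four bleeds from a host and treat stops with the same position and substitution as one event. Matches from different hosts or clearly separate founder origins remain distinct. The event total is N.

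Next he should obtain T by adding up the possible stop-creating substitutions in every scored genome. Identical genomes stay in, since each could have revealed a new mutation. With equally likely substitutions, the rate per nucleotide per cycle is μ = 3N/T, and exact Poisson limits on N give its interval.

To justify merging, he should evaluate R × n(n−1)/2 × (μ/3)², the expected coincidental pairs among a host's n genomes with R stop opportunities apiece. At his depth and ordinary error rates, it will be tiny.

Finally, he should report the repeats, flag any found in many hosts as possible hotspots or artifacts, and rerun the dates with both counts. The rate's interval must carry through, since it may outweigh the correction. Inherited single stops and reverse transcription errors can still inflate the rate, so a different estimator is a useful cross-check.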